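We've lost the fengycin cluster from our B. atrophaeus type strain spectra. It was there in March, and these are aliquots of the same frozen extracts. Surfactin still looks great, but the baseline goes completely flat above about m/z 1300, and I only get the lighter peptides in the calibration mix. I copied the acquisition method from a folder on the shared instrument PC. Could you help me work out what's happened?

The copied method is the likeliest culprit. Losing the heavier calibrants as well as fengycin (roughly m/z 1450 to 1550) argues against degraded extracts, and a completely flat baseline suggests those ions aren't being recorded.

Save your own copy of the method, then work through these in order:

1. Open a March spectrum and compare its stored acquisition parameters with today's. Shooting one calibrant spot with both sets of settings is the quickest test.
2. Check the upper acquisition limit and set the range to about m/z 700 to 3500. Turn off any ion selector or precursor gate, and keep low mass deflection at about 500.
3. Look at the raw trace. If the peaks are there, correct the processing range or threshold.
4. If you see noise but no peaks on zooming in, restore the March extraction delay, detector gain and voltages, then raise the laser power gradually on a spot made with fresh matrix.

Once the heavier calibrants return, recalibrate, rerun an extract and keep the method in your own folder. If the March settings also cut off at 1300, send both calibrant spectra to the instrument manager, since the gating or detection electronics may need attention.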